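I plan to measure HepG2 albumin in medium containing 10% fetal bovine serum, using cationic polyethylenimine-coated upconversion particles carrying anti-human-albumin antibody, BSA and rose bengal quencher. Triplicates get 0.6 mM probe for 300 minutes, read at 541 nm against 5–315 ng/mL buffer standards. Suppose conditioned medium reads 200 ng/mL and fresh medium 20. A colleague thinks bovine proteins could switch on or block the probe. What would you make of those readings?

The 541 nm signal reports how much particle emission escapes quenching by rose bengal and then passes through the sample. Anything that displaces the dye or changes light absorption could therefore imitate albumin binding.

Activation by bovine proteins is a reasonable concern, because albumin binds rose bengal and adsorbs to cationic surfaces. Medium with 10% serum contains roughly 2 mg/mL bovine albumin, about ten thousand times the apparent human albumin concentration. However, fresh medium contains that same load, along with bovine IgG, and reads only 20 ng/mL. That is approximately what conditioned medium would read if the cells added nothing. Explaining 200 this way would require the bovine contribution to rise tenfold during culture, although those proteins barely change. Other secreted proteins add little to the total.

Blocking is not tested by the blank, but it would lower the response and so could not create the increase. The probe already carries BSA, which should limit further adsorption, and it clearly still responds in conditioned medium. Some loss of slope relative to buffer remains possible and would make the result an underestimate.

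Phenol red, if present, absorbs less at 541 nm as cells acidify the medium, which could brighten the reading. To explain the result, this would have to mimic more than half the calibration range. That is unlikely if samples are diluted into buffered probe or read at matched pH.

The likeliest reading is that the cells have secreted human albumin, as HepG2 cells normally do, at about 180 ng/mL after subtracting fresh medium. Bovine proteins contribute a small background and do not account for the difference. The figure should be described as buffer-calibrated, and recovery of a 100 ng/mL human albumin spike in pH-matched medium would show whether it needs a slope correction.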